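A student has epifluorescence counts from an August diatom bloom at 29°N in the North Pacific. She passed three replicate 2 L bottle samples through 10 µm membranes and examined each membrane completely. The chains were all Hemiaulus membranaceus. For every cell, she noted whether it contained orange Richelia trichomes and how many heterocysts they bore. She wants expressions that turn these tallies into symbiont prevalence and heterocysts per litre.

Begin with how a heterocyst becomes a mark on her sheet. Suppose the water holds N hosts per litre, a fraction p carries Richelia, and each carrier has m heterocysts on average. Filtering V litres deposits about NV hosts and NVpm heterocysts. If a fraction d of those heterocysts can be recognised, the expected tally is K = NVpmd.

Dividing K by V therefore gives the true concentration only when d is near one. That condition can fail in Hemiaulus hauckii blooms in these waters, where Richelia may fluoresce only red, like the chloroplasts, and be hidden by optical interference from the filter. Then d approaches zero, and p and m must come from live cells gently crushed on glass.

Her host, however, is H. membranaceus, whose Richelia shows orange on filters. The symbionts stand out from the red chloroplasts, so she can take d as approximately one and use her counts directly.

1. For each membrane, total the hosts examined, H, the hosts containing Richelia, P, and their heterocysts, K.
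2. Calculate host abundance as N = H/V. Here V is 2 L, and no area correction is needed because she read the whole membrane.
3. Calculate prevalence as p = P/H, and heterocysts per carrier as m = K/P.
4. Multiply the terms to obtain Npm = (H/V) × (P/H) × (K/P) = K/V. The host tallies cancel because all three terms come from the same membrane. Heterocysts per litre is simply K divided by 2.
5. Average the three bottles and use their spread to estimate uncertainty, since cells sharing a chain are not independent samples.

The existing filters answer both of her questions. She can report the values as Richelia prevalence and heterocyst abundance in H. membranaceus at the depth sampled.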